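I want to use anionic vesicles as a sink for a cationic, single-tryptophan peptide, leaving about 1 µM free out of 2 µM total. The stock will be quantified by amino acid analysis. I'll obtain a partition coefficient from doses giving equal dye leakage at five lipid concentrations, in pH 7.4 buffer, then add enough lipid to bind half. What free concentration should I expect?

Stock error would be most people's first thought, but amino acid analysis covers that. The weaker link is using a constant fitted to damage to predict where molecules reside. Lasting damage records a history of events, and probably need not track occupancy at any one moment.

Your calibration records escaped dye, while your sink depends on peptide staying on the membrane. Equal-leakage fits, however straight, give apparent coefficients that can be severalfold above those from tryptophan fluorescence. I would therefore expect more than 1 µM free. A fourfold overestimate, for example, would leave 1.6 µM. That direction is known from just one system and needs testing in yours.

Choose the lipid dose from emission spectra instead. Incubate 2 µM peptide with a series of dye-free vesicle concentrations at your working temperature, allowing up to an hour, and excite at 280 nm. After subtracting blanks, resolve each spectrum into a free band, shaped like peptide in buffer, and an adjustable bound band. Find where the free amplitude is half that of 2 µM peptide alone. Remeasure if you change either concentration, because the coefficient can vary non-monotonically with both.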